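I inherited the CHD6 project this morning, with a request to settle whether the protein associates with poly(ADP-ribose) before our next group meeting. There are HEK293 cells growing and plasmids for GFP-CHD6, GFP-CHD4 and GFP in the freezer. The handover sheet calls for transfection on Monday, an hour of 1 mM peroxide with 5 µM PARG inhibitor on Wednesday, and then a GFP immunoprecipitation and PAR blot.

That schedule assumes the transfected cells will still make PAR. But excess CHD6 strongly suppresses it, and the inhibitor cannot stabilize something that never formed. An empty lane would tell me nothing about association.

I'll use Wednesday's treatment to compare total PAR between GFP-CHD6 and GFP cells, adding dishes without peroxide. I expect induction to collapse with CHD6, so I'll order biotin-PAR today.

If it does, I'll make extracts of all three transfections without peroxide, adding protease, PARP and PARG inhibitors. My streptavidin beads will get 50 µL of 10 µM biotin-PAR or plain biotin, followed by an 80 µM biotin quench and two washes. Each tube needs 2 mg of extract and 5 µL of packed beads, rotating for two hours at 4°C. After washing, I'll run inputs beside eluates and probe for GFP.

I'm looking for CHD6 on the PAR beads only, with GFP on neither. If CHD4 fails to bind, I can't interpret a negative. Even with clean capture, I'll need purified protein before calling the binding direct.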